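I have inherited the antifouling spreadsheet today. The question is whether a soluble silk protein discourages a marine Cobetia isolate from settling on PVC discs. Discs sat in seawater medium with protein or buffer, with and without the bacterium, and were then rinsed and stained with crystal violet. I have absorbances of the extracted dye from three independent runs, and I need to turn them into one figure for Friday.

My instinct is to subtract the silk-only discs from the silk-treated cultures. But protein can leave more stain without bacteria than with them, so I could invent an antifouling effect that way. I don't know whether silk does this on PVC, so I'll plot the four raw groups first.

Both culture groups will get the same blank, the sterile buffer discs. I'll test silk culture minus buffer culture across runs. Sterile silk minus sterile buffer goes in its own panel, labelled as interference, and stays out of the subtraction.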